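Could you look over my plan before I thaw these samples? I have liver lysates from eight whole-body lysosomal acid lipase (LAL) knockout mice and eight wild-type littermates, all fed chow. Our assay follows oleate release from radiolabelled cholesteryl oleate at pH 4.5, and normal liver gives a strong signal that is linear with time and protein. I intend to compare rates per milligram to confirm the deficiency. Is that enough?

Yes, go ahead. Knockout liver can look deceptively normal when triglyceride or retinyl ester is presented in phosphatidylcholine alone, because LAL is weakly activated and other acid lipases contribute. Those assays need negatively charged phospholipid to expose the loss. Your substrate is a cholesteryl ester, for which LAL is limiting, and your wild-type signal is already strong.

Run both genotypes together with matched protein and detergent, subtract no-enzyme blanks, and average the replicates for each mouse. Report the genotype difference with its confidence interval. You should expect a large reduction.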